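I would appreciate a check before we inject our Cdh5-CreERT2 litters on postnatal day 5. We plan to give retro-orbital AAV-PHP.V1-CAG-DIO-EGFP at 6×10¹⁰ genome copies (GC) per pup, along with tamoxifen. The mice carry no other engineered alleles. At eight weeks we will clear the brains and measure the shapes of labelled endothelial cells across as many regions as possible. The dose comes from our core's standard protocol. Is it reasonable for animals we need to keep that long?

Yes, go ahead with the core's dose. A drastic reduction matters when this vector carries KRAS(G12D) and the goal is a few arteriovenous malformations in surviving adults. Rare events then suffice to seed lesions, so about 3×10⁷ GC is appropriate and even 1×10⁹ GC produces dozens. Your construct encodes only EGFP, which does not initiate those lesions, and you want broad coverage. Cutting the dose would simply leave most vessels unlabelled. Inject as planned, monitor the pups routinely, and check labelling in the first brains.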